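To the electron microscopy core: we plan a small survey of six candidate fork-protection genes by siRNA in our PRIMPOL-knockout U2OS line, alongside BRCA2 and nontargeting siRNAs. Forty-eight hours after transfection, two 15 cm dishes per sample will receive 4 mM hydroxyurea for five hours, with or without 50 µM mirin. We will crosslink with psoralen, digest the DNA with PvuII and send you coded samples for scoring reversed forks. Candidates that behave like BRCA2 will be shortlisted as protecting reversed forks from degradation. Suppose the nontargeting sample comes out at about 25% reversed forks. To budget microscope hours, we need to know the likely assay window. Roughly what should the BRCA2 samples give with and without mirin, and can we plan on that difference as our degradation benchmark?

A fork stalled in 4 mM hydroxyurea is starved of nucleotides and is remodeled by RAD51 and the fork translocases. Reversal does not require BRCA2, but protection of the regressed arm does. Without it, MRE11 and its partners resect the arm, and fewer molecules reach the grid as recognizable four-way junctions. Mirin should preserve most of them.

The PRIMPOL knockout could alter this by removing repriming, which competes with reversal. However, a new primer can hardly be extended at this hydroxyurea dose, and the supposed 25% baseline shows ordinary reversal. The nucleases do not need PRIMPOL to attack an exposed arm. Resected forks might reverse again and refill the scored pool, but that route also exists in parental cells and gives no specific reason to expect the window to close.

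The cells could also leave S phase after losing BRCA2, but at 48 hours this should mainly affect yield, since scoring is per replication intermediate. Five hours is ample for resection, and 50 µM mirin is a conventional protective dose, although rescue may be incomplete. Psoralen stabilizes the junctions before extraction, and PvuII treats all samples alike. None of these concerns overturns the standard expectation.

Plan on roughly 10 to 15% reversed forks for BRCA2 without mirin and 20 to 25% with it, and use that window of about 10 to 12 percentage points as the degradation benchmark. Confidence is high in the direction and moderate in the size, which depends on knockdown depth. For illustrative values of 12% and 23%, scoring 100 forks per condition gives a standard error on the difference of about 5.3 points, too large for dependable shortlisting, whereas 300 gives about 3.1. Microscope hours should therefore cover about 300 forks per condition, spread over three independent transfections.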